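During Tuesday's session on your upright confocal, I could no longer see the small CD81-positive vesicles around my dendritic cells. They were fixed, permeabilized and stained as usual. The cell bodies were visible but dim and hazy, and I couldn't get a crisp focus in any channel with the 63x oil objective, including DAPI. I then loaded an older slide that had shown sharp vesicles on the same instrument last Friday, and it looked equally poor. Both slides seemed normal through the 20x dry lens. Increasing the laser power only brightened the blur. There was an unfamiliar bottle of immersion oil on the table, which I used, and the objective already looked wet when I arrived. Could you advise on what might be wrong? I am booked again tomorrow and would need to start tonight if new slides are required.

My best bet is incompatible or mixed immersion oil on the 63x. Your older slide also looked poor, so don't make new ones tonight.

Remove the oil from both coverslips with lens tissue and a little ethanol, taking care not to shift them. Before tomorrow's session, ask us to clean and inspect the objective, and point out the unfamiliar bottle. Then image Friday's slide with the approved oil at your original laser power, checking for bubbles and that any correction collar or iris is set correctly.

If it is sharp, carry on. Persistent haze suggests dried mountant on the lens, or damage that has let oil inside. Leave that to us, and use another high-NA oil objective or confocal. Meanwhile, keep your slides dark at 4 °C.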